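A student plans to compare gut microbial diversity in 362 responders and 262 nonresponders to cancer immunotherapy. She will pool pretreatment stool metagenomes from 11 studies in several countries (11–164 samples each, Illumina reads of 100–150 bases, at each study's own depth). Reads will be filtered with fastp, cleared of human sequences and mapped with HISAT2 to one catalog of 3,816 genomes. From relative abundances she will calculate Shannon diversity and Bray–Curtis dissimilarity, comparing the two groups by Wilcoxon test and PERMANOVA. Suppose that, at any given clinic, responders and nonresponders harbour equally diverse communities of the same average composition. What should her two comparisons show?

A stool metagenome reflects both the patient's community and how it was measured. Storage and DNA extraction alter the apparent proportions of taxa, depth affects detection of rare ones, and diet and geography add real differences between clinics. Shared filtering and mapping remove none of this, so samples will cluster by study. Ordinary Wilcoxon and PERMANOVA tests ignore that clustering and treat all 624 samples as interchangeable.

Would study differences simply affect both groups equally? They would if every study contributed about the same proportion of responders, 58%. That is unlikely across 11 cohorts recruited separately, since response rates depend on cancer type, treatment and the definition of response. If one large study has 75% responders and another 35%, the first study's microbial signature becomes overrepresented among responders and the second's among nonresponders. With this many samples, even a small resulting shift can be detected.

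Her pooled comparisons therefore cannot be expected to come out null. PERMANOVA could easily be significant, probably with little variance explained, despite there being no difference within any clinic. Shannon diversity could also differ, in either direction, depending on whether responder-rich studies yield higher or lower values.

She should tabulate response by study, use a stratified Wilcoxon test or a model including study for Shannon diversity, and fit study before response in PERMANOVA, permuting only within studies. Those comparisons should show no difference beyond chance.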